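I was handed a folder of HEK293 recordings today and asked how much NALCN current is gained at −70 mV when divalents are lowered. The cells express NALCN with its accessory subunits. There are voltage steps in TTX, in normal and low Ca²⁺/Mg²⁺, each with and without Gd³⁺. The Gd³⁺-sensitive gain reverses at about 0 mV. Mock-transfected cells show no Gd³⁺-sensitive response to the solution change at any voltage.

Can I just read off −70 mV? In neocortical neurons I would hesitate, since low divalents can add an outward current that shares NALCN's Gd³⁺ sensitivity and conceals it near rest. There I would scale from −100 mV.

Here, though, the mock cells lack any such response, and the reversal sits where NALCN's should. I have nothing to correct, and scaling would only introduce an ohmic assumption that expressed NALCN can violate.

I will take the low-minus-normal current at −70 mV, subtract its counterpart in Gd³⁺, and report that.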